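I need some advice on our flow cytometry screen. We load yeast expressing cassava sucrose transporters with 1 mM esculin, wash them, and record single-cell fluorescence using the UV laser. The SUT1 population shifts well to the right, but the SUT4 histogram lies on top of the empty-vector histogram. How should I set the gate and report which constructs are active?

Gating these files could label a working SUT4 as inactive. At 1 mM, a low-affinity transporter may produce no shift at all, and counting cells individually does not increase their uptake. Reload at pH 5 with 8 mM esculin, making sure it dissolves, and gate against identically loaded vector cells. Success elsewhere is uneven, so check a 1, 2, 4 and 8 mM series on your cytometer. Accept a shift if 20 mM sucrose shrinks it more than glucose or sorbitol does. Without a shift, withhold judgement until you have tried radiolabelled sucrose.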